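Channel blockers are meant to reveal how much calcium each channel type admits into a dendrite. However, blocking N-type channels also weakens a coupled potassium current, prolonging the voltage spike so that total calcium rises. Block that current first, and the same drug lowers calcium. A blocker's net effect thus depends on the state of neighbouring processes.

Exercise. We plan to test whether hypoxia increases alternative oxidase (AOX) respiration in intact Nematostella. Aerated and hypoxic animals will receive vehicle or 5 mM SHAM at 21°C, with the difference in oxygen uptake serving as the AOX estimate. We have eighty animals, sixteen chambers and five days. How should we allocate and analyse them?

Solution. Each estimate assumes that the unblocked routes stay constant, and if they respond differently between conditions, the target will seem to have changed. Like the calcium admitted by a longer spike, extra oxygen use could mask AOX in aerated animals, falsely suggesting that hypoxia switches it on.

SHAM or cyanide alone can stimulate unstressed anemones yet inhibit hypoxic ones, so the planned difference is unreliable. Evidence across laboratories is inconsistent, so check the signs yourself. Assign ten animals per condition to each of vehicle, SHAM, KCN and both. Run two from every group daily, with equal exposure times. Model the drug-by-condition interaction with mass and day, and compare apparent capacity, rate(KCN) − rate(KCN + SHAM), between conditions.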